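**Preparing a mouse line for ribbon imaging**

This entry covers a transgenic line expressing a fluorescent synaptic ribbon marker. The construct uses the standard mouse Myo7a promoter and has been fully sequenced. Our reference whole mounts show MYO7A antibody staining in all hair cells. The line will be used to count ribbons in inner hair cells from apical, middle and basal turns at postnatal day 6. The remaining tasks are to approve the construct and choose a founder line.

The cells being measured are inner hair cells, where the standard Myo7a promoter is strong. It needs replacing when a project requires basal or uniform outer hair cell expression, because it follows only the canonical isoform, which dwindles toward the base in those cells. This project has no such requirement, so proceed with the existing construct.

1. Submit the construct for injection as designed, because the promoter's own reporter pattern matches the target.
2. Establish lines from several founders, since integration site and copy number can affect any transgene.
3. Examine offspring at day 6, so that the check reflects the age used for counting.
4. Stain for MYO6 and image each turn with the same settings. MYO6 is steady along the cochlea and provides a reference for marker intensity.
5. Identify inner hair cells by their position in the single inner row, because some outer hair cells, mainly apical ones, may also fluoresce.
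6. Keep a line with a high fraction of labeled inner hair cells and consistent marker-to-MYO6 ratios, so that counts are comparable between turns.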